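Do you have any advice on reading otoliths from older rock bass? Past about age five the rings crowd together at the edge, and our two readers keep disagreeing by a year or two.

If you're reading them whole, switch to transverse sections, because older rings stack up where a surface view can't resolve them. Embed in epoxy, cut about 0.4 mm thick through the core, polish with 1000 to 2000 grit, and read beside the sulcus at 40 to 100 times with transmitted light and a drop of oil. Without a saw, crack through the core, sand and lightly toast the face.

If you already section, polish thinner and have both readers independently mark annuli on the same photographs. That shows whether they differ over the first annulus, false checks or the edge, which needs a shared rule based on capture date.

Aim for a between-reader CV near 5%, and pool the oldest fish into a plus group if disagreement persists.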